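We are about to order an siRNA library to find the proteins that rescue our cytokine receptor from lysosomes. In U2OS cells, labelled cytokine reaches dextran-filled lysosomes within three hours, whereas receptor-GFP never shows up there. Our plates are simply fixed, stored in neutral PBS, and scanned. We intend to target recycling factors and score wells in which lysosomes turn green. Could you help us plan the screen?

Hold the order until you know that there is a rescue to explain. Your receptor may already reach lysosomes unseen. GFP loses most of its fluorescence in acid and can stay masked despite fixation and neutral storage, which would undermine both your gene list and your readout.

Start with one pilot plate containing fixable dextran, with cytokine-free and untransfected wells included. After fixation, expose half the wells to saponin at 0.25 mg/mL in neutral PBS for 20 minutes at room temperature. Scan all wells in neutral buffer under one configuration, then compare background-subtracted GFP within dextran masks. You need your own pilot because this effect is thinly documented and its link to residual acidity is unproven.

If saponin uncovers GFP, the tag is already being delivered. Redesign the screen around changes in delivery, and permeabilize every plate or switch to mCherry.

If it uncovers nothing, check with anti-receptor staining and lysosomal protease inhibitors, since digested GFP cannot recover. Should those also show no delivery, a recycling library becomes a reasonable purchase.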